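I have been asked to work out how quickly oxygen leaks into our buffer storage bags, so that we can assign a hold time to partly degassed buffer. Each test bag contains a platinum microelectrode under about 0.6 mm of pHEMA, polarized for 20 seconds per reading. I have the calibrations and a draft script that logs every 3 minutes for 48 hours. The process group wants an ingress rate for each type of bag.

I should cut the schedule to about 50 pulses per sensor, which means hourly readings. The script would deliver 960. Three minutes may let oxygen return to the platinum, but repeated pulsing under this gel can raise the current magnitude anyway, by tens of percent a day at that pace. I would count that rise as leakage and assign too short a hold time.

My working rule is that the interval must be at least the drift per pulse times the duration, divided by the acceptable drift. Taking 0.1% per pulse, 2,880 minutes and 5% gives 58 minutes.

That 0.1% is only a loose estimate, so I will first keep two groups of three sensors in air-saturated, protein-free buffer at steady temperature for 48 hours, reading one hourly and the other every two hours. I will average each pulse's final 5 seconds and fit magnitude against time. Percent drift per pulse is 100 × slope × interval / starting magnitude.

If the hourly drift rivals the leakage we care about, I will read less often. Subtracting one blank curve would be unreliable, because sensors drift by different amounts.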